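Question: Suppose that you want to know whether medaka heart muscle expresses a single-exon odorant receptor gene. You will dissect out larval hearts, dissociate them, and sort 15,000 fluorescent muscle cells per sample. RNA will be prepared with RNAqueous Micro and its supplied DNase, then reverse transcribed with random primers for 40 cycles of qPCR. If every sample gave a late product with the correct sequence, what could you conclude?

Model answer: Stray olfactory neurons are the obvious worry, but the hearts are separated from the head before any cells are released. The weaker link is that detection counts as proof, although the starting material contains a second source of the same signal. In any such design, the conclusion depends on how thoroughly that source is eliminated. Replication does not help, because each replicate can carry the same residue.

Every heart cell holds the receptor gene, whether or not it transcribes it, and without an intron the genomic product is identical to the cDNA product. Sequencing cannot separate them. The result would show that the sequence is in the tube, and calling it expression could be a false discovery.

Including a DNase step does not settle this. In small zebrafish embryo preparations, RNAqueous Micro leaves DNA after its own digest, and some even after another, whereas the RNeasy Plus Micro gDNA Eliminator column alone leaves only traces. This difference is unexplained and rests on limited evidence, so in medaka it is a suspicion to test.

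I would start with RNeasy Plus Micro and pilot it on 15,000 cells. I would assay 2 ng of RNA, omitting reverse transcription, for both the receptor gene and a multicopy medaka repeat, with no-template controls. The repeat's abundance reveals DNA too scarce for a single gene to register reliably. If the receptor amplifies too, I would add a heat-labile double-strand-specific DNase and test again. Expression becomes credible when the receptor signal consistently requires reverse transcription and the repeat shows no more than traces.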